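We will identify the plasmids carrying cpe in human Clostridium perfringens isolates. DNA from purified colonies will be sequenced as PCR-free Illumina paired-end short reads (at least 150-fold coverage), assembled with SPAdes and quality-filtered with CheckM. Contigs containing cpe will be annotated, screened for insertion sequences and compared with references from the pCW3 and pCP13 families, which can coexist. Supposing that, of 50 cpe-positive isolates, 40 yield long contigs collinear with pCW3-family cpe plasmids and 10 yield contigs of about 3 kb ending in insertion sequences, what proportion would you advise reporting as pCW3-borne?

The assignment depends on whether the long contigs show real linkage between cpe and the pCW3 backbone. Because the two plasmid families can coexist and share insertion sequences, a false join across one is worth considering. However, when a repeat is too long for read pairs to span and has alternative flanks, SPAdes normally ends the contig there. The ten short contigs show exactly that behaviour. Misjoins are occasional, and would be very unlikely to recreate the gene order of known cpe plasmids across many separately assembled isolates. With deep, PCR-free coverage, the 40 collinear contigs are sound evidence.

The 3 kb contigs contain no backbone, so they establish that cpe is present without locating it. They could come from pCW3-family plasmids, other plasmids or the chromosome, and should stay in the denominator as unassigned.

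I would report cpe as borne on pCW3-family plasmids in 40 of 50 isolates (80%), with its location unresolved in the other 10 (20%), making 80% the minimum for this collection.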